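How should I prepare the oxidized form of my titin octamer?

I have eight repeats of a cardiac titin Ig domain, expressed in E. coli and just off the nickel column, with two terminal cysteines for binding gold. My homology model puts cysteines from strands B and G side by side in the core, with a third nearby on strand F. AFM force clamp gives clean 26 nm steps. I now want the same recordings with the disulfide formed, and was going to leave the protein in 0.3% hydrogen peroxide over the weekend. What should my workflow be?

Put 1 mM CuCl₂ in with the peroxide. Without that catalyst, core cysteines can still be mostly reduced on Monday. The fold probably keeps the oxidant out, however close the sulfurs look in your model.

1. Start with protein free of reductants and chelators. EDTA would tie up the copper.
2. Incubate overnight with 1 mM CuCl₂ and 0.3% hydrogen peroxide. Try one aliquot at 4 °C and another at room temperature, since some domains need warming.
3. Add TCEP to 20 mM for 30–60 minutes on ice. Your terminal cysteines will have oxidized too, and this frees them to bind gold while well-buried bonds survive.
4. Run size exclusion into 10 mM HEPES at pH 7.2, 150 mM NaCl and 1 mM EDTA. Look for aggregates and check the intact mass, because copper with peroxide can damage side chains.
5. Predict the step for each possible pairing. Subtract about 0.4 nm of contour length per enclosed residue, then convert to extension at your force. At 100–170 pN, expect roughly 6 nm for B–G and 10 nm for B–F, and work out F–G from your sequence.
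6. Record treated and untreated protein, and divide shortened unfolding steps by all unfolding steps to get the oxidized fraction.

Your third cysteine can rearrange the bond once a domain opens, giving delayed steps of about 4 or 17 nm. Leave those out of the count. Also pull hard and long enough to open the reduced domains, which can be stronger, or conversion will look better than it is.

Expect most domains to convert, though some 26 nm steps may remain. The recipe rests on only a few titin constructs, with the contributions of copper and temperature not separated, so let your aliquots decide. The pairing you obtain may also differ from the one in muscle.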